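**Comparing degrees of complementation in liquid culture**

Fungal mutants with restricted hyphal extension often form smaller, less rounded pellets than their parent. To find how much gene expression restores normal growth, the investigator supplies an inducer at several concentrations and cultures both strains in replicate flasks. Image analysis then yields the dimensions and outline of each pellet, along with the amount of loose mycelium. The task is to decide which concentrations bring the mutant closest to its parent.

Recovery should be judged one measurement at a time. The composite morphology number, approximately (solidity/aspect ratio)^1.5, can remain constant during real rescue, because normal hyphae returning in patches reduce solidity while rounding reduces aspect ratio. Rank concentrations by their differences from the matched parent in diameter, aspect ratio and the percentage of fungal area in pellets, treating flasks as replicates. Before calling reduced solidity a deterioration, inspect pellet margins for healthy outgrowth, damage or faulty outlining. Evidence for this mechanism is narrow, so each new strain needs that inspection.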